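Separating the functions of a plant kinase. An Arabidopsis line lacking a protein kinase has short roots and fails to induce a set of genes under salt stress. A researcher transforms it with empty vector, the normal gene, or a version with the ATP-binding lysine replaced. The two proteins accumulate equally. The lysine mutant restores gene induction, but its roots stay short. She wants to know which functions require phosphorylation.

Assigning gene induction to scaffolding could mistake a small need for catalysis for no need at all. Some lysine mutants remain partly active, and short roots may simply mean that growth demands more activity. Mammalian LKB1 K78I illustrates the danger. Although called kinase-dead, it reportedly keeps about a tenth of its activity and can restore transcription without restraining tumors, whereas inactive D194A leaves transcription resembling the knockout.

Whether the plant mutant leaks must be measured. Add lines with the magnesium-binding aspartate replaced, choosing those with matched protein levels. Compare substrate phosphorylation in every line with empty vector, using wild-type extract diluted into null extract to establish detection below 10% of normal.

Next, calculate (mutant − vector)/(wild type − vector) separately for root length and log expression of clearly responsive genes. Rescue by a partly active allele alone suggests that low activity suffices, while rescue by neither suggests that more is needed. Kinase independence gains support when the verified inactive allele also rescues. Before interpreting any failure, confirm normal localization and partner binding.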